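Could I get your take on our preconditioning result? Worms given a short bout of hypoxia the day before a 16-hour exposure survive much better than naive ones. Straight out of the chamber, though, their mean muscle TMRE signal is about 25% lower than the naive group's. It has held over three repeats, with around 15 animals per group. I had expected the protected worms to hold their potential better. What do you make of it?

First check whether protein aggregates are inflating the naive mean. Severe hypoxia produces them in worm muscle mitochondria, and TMRE stains them as bright puncta that may not reflect potential. If preconditioned worms form fewer, they could look dimmer with equal or better potential.

Look for puncta in your existing images. If present, count them separately, mask them out with identical settings in both groups, and compare each worm's median remaining mitochondrial intensity in single slices. Fragmented mitochondria can look similar, so check the mask in an aggregate reporter strain.

If the gap remains, preconditioned worms may turn their metabolism down and sit at a lower, recoverable potential. Without oxygen, holding potential costs ATP because ATP synthase runs in reverse, and a high potential at reoxygenation favors ROS production and calcium uptake. TMRE intensity alone can't establish that, though, so I'd check these alternatives, likeliest first.

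1. The groups may load dye differently. Preconditioning could reduce feeding or mitochondrial content. Image both groups just before the long exposure, and normalize to a mitochondrial marker such as TOMM-20::GFP. Similar staining beforehand argues against this.
2. You may be measuring reoxygenation. Potential can rebound within minutes, and the naive group may overshoot. Alternate groups during imaging and plot each worm against time out of the chamber.
3. Selection may inflate the naive mean. If you skip dead worms or muscles without clear mitochondria, you compare the best naive animals with nearly all the protected ones. Choose regions without looking at TMRE, and plot individual animals.
4. The dye may be quenching. At high loading, partial depolarization can brighten the signal, making damaged worms look better. Check that the difference holds with three- to fivefold less dye.

The most useful next experiment is a time course in both groups, before hypoxia and at about 0, 1, 4 and 24 hours afterward, with normoxic and FCCP controls. If, with puncta excluded, protected worms start low and recover while naive worms start high and collapse, you have good support for controlled depolarization. If the gap is already there beforehand, you need to separate loading from a true baseline shift, and oxygen consumption would give you a dye-independent check on metabolism.

Three consistent repeats make this worth pursuing, but use the repeat as your statistical unit. If the drop is real, test whether it protects by seeing if a low dose of FCCP improves survival in naive worms.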